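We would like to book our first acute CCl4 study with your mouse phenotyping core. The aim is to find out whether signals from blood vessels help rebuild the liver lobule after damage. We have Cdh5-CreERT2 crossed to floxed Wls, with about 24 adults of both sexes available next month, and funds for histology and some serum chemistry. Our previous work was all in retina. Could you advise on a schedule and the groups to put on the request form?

Request tamoxifen after CCl4. Deleting endothelial Wls beforehand lowers pericentral CYP2E1, which activates CCl4, so knockouts can escape injury even with some staining left, leaving you no repair to measure.

Book 12 Cre-positive mice and 12 Cre-negative floxed littermates (or Cre-only controls, if available), balanced by sex. Give nine of each 0.5 mL/kg CCl4 intraperitoneally in oil, and three oil alone, since deletion itself disrupts zonation. Give everyone tamoxifen, 75 mg/kg daily for three days, starting at 24 hours. Bleed on day 2 to confirm similar ALT rises.

Collect three injured mice per genotype on days 4, 7 and 15, and the oil groups on day 15. Request ALT, H&E, Ki67, glutamine synthetase, CYP2E1 and E-cadherin, and freeze tissue to confirm deletion. Controls should nearly recover by day 7, so look for persistently disturbed zonation, judged against each genotype's oil group.

Treat this as a pilot. Deletion takes days, so it tests later rebuilding and zonation. For early proliferation, delete first and use partial hepatectomy.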